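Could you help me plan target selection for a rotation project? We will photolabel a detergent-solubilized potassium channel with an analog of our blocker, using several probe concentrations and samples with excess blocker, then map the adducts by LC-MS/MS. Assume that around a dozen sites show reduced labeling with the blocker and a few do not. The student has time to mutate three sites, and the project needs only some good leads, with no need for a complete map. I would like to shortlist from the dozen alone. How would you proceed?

Go ahead and shortlist from the dozen. Requiring protection becomes a problem when overlooking a real site would defeat the purpose of the work. For example, the AziPm adduct on S6 of detergent-solubilized HCN1 is not clearly reduced by excess propofol, yet it borders a probable propofol site. Someone seeking a full map should hold on to adducts like that and weigh independent evidence for them.

You expect about four times as many protected sites as the student can test, and you can afford to miss one. A strict filter serves that goal, and I would apply it this way.

1. Confirm that each adduct appears in independent labeling reactions. Note stretches with poor peptide coverage as untested, so that the shortlist is not mistaken for a full survey.
2. Run the probe series. The concentrations used for AziPm, 3, 10, 30 and 100 μM, are a reasonable start, though your analog may need a different range.
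3. Plot each peptide's labeled fraction against concentration. Judge the shape of the curve, because differences in reactivity and ionization make absolute efficiencies hard to compare.
4. Compare 10 μM probe plus 1 mM blocker, if it dissolves, with the same probe plus matched vehicle. Include a known protected peptide if you have one, and repair the assay if it does not respond.
5. Retain only sites whose labeling falls by more than the scatter among replicates.
6. Put those that label at low concentration and plateau at the top. Move a site down if the channel is known to respond normally to the blocker with that domain deleted.

There is no need to spend the rotation retesting the few unprotected adducts or searching for pockets beside them. Give the student the top three protected sites, and test the mutants for expression, channel function and sensitivity to the blocker.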